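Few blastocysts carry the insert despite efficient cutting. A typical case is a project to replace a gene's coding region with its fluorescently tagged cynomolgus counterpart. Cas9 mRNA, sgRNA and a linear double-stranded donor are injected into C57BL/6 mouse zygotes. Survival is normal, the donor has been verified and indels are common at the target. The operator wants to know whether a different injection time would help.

Most people would first move to late 2-cell injection, and here that is correct. The move backfires when the embryos themselves are cynomolgus, where zygotes give the best knock-in and each cleavage lowers it. In this case only the insert comes from a monkey. Repair takes place in a mouse embryo, whose 2-cell stage offers a long G2 phase and open chromatin, so expect roughly twice the zygote rate.

Inject both blastomeres 45–48 hours after hCG. Use Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl, with homology arms of roughly 800 bases matching the mouse locus. To reduce competing end joining as well, supplement the mix with CasRx mRNA at 100 ng/µl and three or four mouse Polq guides at 50 ng/µl each. Some loci respond only slightly.

Verify the knockdown by quantitative RT-PCR, and compare it with control guides within each of at least three collections. Judge success by positive blastocysts per embryo injected, and confirm both junctions by sequencing.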